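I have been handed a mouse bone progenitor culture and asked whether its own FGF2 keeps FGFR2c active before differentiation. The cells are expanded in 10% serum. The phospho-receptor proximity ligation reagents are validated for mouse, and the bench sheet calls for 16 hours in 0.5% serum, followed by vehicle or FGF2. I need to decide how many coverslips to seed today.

If these cells need serum to make FGF2, following the sheet would erase what I am looking for, and the added-ligand control would still pass. I will double the coverslips, making 10% serum my primary condition and 0.5% the comparison, with extras for FGF2 staining in each. Then I can set endogenous ligand against basal puncta per nucleus. I will believe a starved negative only if the ligand holds up. Suppression has been seen in endometrial cancer cells, but FGF loops elsewhere can survive starvation, so I must find out which applies here.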